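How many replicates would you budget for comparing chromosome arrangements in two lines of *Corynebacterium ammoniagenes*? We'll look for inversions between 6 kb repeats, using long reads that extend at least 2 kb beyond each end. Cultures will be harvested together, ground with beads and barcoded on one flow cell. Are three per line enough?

Best answer: Run-to-run variation is the obvious concern, but sharing a flow cell removes it.

More serious is that every replicate undergoes the same battering before a test requiring unbroken molecules. Repetition averages out chance, but it reproduces systematic damage. You need 10 kb reads, and physical lysis of the related *C. glutamicum* can leave just 2–8 kb. I suspect you would miss inversions and might call the lines identical.

Spend your first cultures on an extraction pilot. In *C. glutamicum*, detergents fail alone but can release about 20 kb DNA alongside Zymolyase. There is no yeast glucan in that wall, so the protease mixed in with the glucanase may be responsible. Your species may behave differently.

Treat a 25 ml culture's pellet with 30 units of Zymolyase 100T in 2 ml of the full buffer, including 5 mM DTT and 2% each of SDS, Triton X-100 and Tween-80. Use 50°C for 30 minutes, then 37°C for 3 hours. Include an enzyme-free tube, and commit to replicates only once gently purified DNA runs well above 10 kb.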